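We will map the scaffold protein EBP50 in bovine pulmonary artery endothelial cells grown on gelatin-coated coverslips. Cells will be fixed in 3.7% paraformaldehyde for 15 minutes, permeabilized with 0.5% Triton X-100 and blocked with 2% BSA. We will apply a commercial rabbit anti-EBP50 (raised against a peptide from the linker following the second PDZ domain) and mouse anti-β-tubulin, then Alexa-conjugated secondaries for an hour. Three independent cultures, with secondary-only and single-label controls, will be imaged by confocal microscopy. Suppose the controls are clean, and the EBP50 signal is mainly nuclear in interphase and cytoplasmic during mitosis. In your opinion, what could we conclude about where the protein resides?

The controls differ from the stained sample in a way that matters. Omitting the primary antibody tests secondary binding and autofluorescence, while single labels test bleed-through, but neither tests what the primary recognises. The obvious alternative target is the related protein NHERF2, and any such signal would recur in all three cultures. However, the strong similarity between the two proteins lies chiefly in their PDZ domains, whereas the immunogen comes from the much more divergent linker. To create a mainly nuclear pattern, the antibody would have to bind that divergent sequence well enough to outweigh its intended target. This is unlikely, and aligning the peptide with bovine NHERF2 offers a quick check.

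The comparison between nucleus and cytoplasm also assumes that both retain and display the protein equally. Triton could remove poorly fixed cytoplasmic protein, and a thin endothelial cytoplasm can look faint beside a thick nucleus. Yet fifteen minutes of paraformaldehyde before detergent normally retains most protein, and confocal sectioning reduces the thickness effect. The cytoplasmic signal in mitotic cells on the same coverslips also argues against wholesale extraction. Modest losses might shift the ratio, but are unlikely to reverse it.

Interphase and mitotic cells differ, finally, in having a nuclear envelope. Once it breaks down, a nuclear protein that is not bound to chromosomes will disperse. This is a real change of location, although it need not involve regulated export.

The reasonable conclusion is that EBP50 is predominantly nuclear during interphase in these cultured bovine endothelial cells and redistributes to the cytoplasm during mitosis. Its familiar apical location in epithelia does not contradict this, since scaffold location depends on cell type and binding partners. Knockdown or a second antibody would strengthen the assignment, but the straightforward reading stands.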